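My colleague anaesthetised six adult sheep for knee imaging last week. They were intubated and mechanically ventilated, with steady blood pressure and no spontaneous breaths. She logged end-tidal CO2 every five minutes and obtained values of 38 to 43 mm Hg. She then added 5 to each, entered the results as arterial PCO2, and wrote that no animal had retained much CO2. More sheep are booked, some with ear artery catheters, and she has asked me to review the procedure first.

Adding a constant to end-tidal PCO2 is the usual approach, and its flaw is that it assumes a typical gap in every animal. The gap tends to widen with uneven ventilation and hypercapnia, so the correction can hide the very animals she wants to find. Her estimates may be reasonable, but the log cannot establish that.

She can instead close the gap during the measurement, because it is not a fixed dilution by dead space. In adult humans, a long inspiratory hold and slow expiration remove the whole average difference. Gas probably mixes and approaches venous PCO2, collapsed regions reopen, and slow regions empty. With veterinary and protocol approval, I suggest these steps.

1. Verify that the sheep is stable, passive and able to tolerate a pause, and log its ordinary reading.
2. Immediately before measuring, select 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2, so that expiration lasts 4 seconds. Leave oxygen alone.
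3. In catheterised animals, draw arterial blood.
4. Hold end-inspiration for 10 seconds. Slow expiration alone is unlikely to be enough.
5. Record PCO2 as the first exhalation ends. Require a plateau and an effort-free flow trace, since efforts can pull the value down.
6. Return to the earlier settings, and avoid averaging back-to-back holds.

In people, this reading exceeds arterial PCO2 by about 1–2 mm Hg, with a standard deviation near 3. She should therefore not add her 5 to it.

The human evidence is limited and may not transfer to sheep. She should calculate the mean difference from blood ±1.96 standard deviations for both ordinary and post-hold readings, allowing for repeats within animals. Bias and scatter need separate judgement, because in healthy lungs the hold may improve only bias, and a verified offset could then serve equally well. Tight CO2 control still requires blood gases.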